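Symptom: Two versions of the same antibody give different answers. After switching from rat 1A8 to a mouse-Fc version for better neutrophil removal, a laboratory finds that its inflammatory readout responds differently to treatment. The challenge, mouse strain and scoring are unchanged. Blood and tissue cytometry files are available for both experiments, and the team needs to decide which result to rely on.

Murinized 1A8 can increase blood and tissue monocytes while eliminating neutrophils, so the more thorough depletion is not automatically the cleaner experiment.

Reanalyze both populations without using Ly6G, which treatment masks. For each antibody, divide absolute counts by those of its own inflamed isotype control and calculate confidence intervals. Include baseline, post-dose and pre-dose blood, plus endpoint tissue. If only percentages exist, collect new counts, because neutrophil removal enlarges every other share.

Where monocytes have risen, base no conclusion on that regimen alone. Repeat with one verified to keep them level while substantially reducing tissue neutrophils. Rat 1A8 may qualify despite its lower efficiency. If it does not, test genetic neutropenia against the same criteria.

An effect found only with rat antibody suggests that monocytes compensated in the murinized group. An effect found only with murinized antibody stays unresolved, since either fuller depletion or monocytosis could explain it. Data on this increase are sparse and its cause is unsettled, so confirm it in your animals.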